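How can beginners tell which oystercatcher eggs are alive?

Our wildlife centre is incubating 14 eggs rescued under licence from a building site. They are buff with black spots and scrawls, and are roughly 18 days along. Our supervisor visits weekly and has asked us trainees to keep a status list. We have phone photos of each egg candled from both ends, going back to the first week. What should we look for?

Look at the line where the bright air pocket meets the dark contents at the fat end. If it is crisp and smooth, put "probably alive". If it is smudged, or there is only a vague hollow, put "probably dead or infertile". Retake bad photos. That line stays neat in life and deteriorates as the contents decompose.

Chicken guides will send you hunting for veins and blood rings. Through markings like yours, a photo may show neither, so you could easily give up on a healthy embryo.

If you are torn, an evenly dark, sharply bordered shadow at the narrow end is encouraging. A merely large shadow could be rotten yolk. Your earliest photos help with fertility, since fertile eggs develop an expanding shadow with a clear edge. Don't read anything into a fuzzy air pocket that early.

This advice rests on limited experience with ibis, so compare against same-age photos of oystercatcher eggs that hatched, if available. Keep everything incubating until your supervisor has checked for stalled growth, a shifting shadow, and fluid entering the pocket on gentle tilting.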